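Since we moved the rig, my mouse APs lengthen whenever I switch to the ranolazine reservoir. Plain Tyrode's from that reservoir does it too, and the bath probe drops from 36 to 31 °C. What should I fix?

Fix the heating on that reservoir's line. A 5 °C drop is enough to lengthen mouse APs, and your plain Tyrode's test shows that it happens without added drug.

Most likely, the line now bypasses the inline heater or joins downstream of it. Route all lines into a manifold before the heater, and keep the outlet tubing short. If the routing is right, collect each line's output for a minute. A reservoir mounted higher since the move can flow too fast for the heater, so adjust its height or clamp to match the control. If the flows agree, check that its water jacket is connected and circulating, and prewarm the solution.

Then switch between plain Tyrode's in both reservoirs with the probe where the cells sit. Aim for less than 0.5 °C of change and a steady APD. If plain Tyrode's still lengthens APs at constant temperature, replace the tubing and wash the reservoir to remove residue. Repeat any ranolazine recordings made since the move, because cooling will have confounded them. Some lengthening with the drug may remain on a sound rig, since 30 µM ranolazine can itself prolong mouse ventricular APs, probably by acting on other currents besides late sodium.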